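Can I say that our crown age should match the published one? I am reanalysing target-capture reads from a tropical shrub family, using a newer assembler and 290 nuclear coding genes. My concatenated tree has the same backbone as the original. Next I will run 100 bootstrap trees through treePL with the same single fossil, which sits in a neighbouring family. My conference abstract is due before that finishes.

No, say it may change substantially. Crown age is roughly calibration age × crown depth / calibrated node depth, and processing can shift that ratio by tens of percent without changing relationships. Bootstraps miss this because they share one pipeline.

Reproduce the original processing, add a codon-aware alignment, and filter each at about 15%, 50% and 80% of genes per sample, keeping node-defining taxa. Holding the fossil constant, redo branch lengths, smoothing and bootstrap dating for each. Report the spread as a sensitivity range. Evidence is too thin to predict the direction.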